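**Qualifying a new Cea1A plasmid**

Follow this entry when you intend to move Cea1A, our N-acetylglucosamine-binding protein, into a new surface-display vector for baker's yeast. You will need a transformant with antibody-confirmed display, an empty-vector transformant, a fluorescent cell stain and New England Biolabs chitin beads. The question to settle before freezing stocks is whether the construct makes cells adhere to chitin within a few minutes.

1. Partially digest the beads with Trichoderma viride endo- and exochitinases, saving some untreated. This step matters most: Cea1A yeast attach efficiently to digested beads but show no specific attachment to the stock beads in a quick assay.
2. Start with 0.1–1 mg/mL enzyme at pH 6 and 25 °C. These settings are provisional, so prepare 15, 60 and 240 minute batches.
3. Rinse the beads, because liberated sugars could compete for Cea1A.
4. Suspend each stained transformant in SC-4 yeast medium with 10 mM CaCl₂ and mix 3:1 with each bead batch, including the untreated one. The empty vector reveals background sticking.
5. To remove loose cells, add 1 mL of that medium to 200 µL of mixture, invert and wait two minutes. Invert again, allow ten seconds of settling and draw off the liquid. Repeat once.
6. Count free and attached cells in ten fields. Cea1A also causes clumping, so do not score cells that merely touch each other as attached.
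7. Accept the plasmid if attachment per digested bead clearly exceeds background and free N-acetylglucosamine reduces it.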